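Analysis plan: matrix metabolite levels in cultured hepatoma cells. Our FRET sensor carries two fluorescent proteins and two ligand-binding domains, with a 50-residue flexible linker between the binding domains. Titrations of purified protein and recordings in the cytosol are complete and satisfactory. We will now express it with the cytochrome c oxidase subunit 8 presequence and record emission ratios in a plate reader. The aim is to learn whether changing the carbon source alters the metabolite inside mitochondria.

Linker length will be settled before any plate data are interpreted. A long flexible linker can prevent mitochondrial accumulation while leaving cytosolic performance intact, and a plate reader would record the stranded sensor as though it were in the matrix.

1. We will build versions with 30, 40 and the original 50 residues, holding the presequence and linker composition constant. The 30-residue version is the lead candidate. That length rests on qualitative evidence from a different sensor, so it is only a starting point.
2. Each version will be imaged against a mitochondrial marker. Diffuse cytosolic signal will be scored as a targeting problem. Absent signal will prompt checks of expression and degradation.
3. Each will be titrated with ligand, because excessive shortening could hinder contact between domains.
4. Only a version that both localizes and responds will advance. Protease protection will support its assignment to the matrix.
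5. Carbon-source effects will be judged against time-matched untreated wells and a nonbinding control with the same linker.

Stronger presequences will be considered only after this length comparison.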